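A cell biologist naturally assumes that cells which crawl through a porous membrane will be waiting on its underside to be counted. In long assays, though, some drop into the well below, so a drug that loosens their grip can seem to stop migration. The collection method has decided which cells count.

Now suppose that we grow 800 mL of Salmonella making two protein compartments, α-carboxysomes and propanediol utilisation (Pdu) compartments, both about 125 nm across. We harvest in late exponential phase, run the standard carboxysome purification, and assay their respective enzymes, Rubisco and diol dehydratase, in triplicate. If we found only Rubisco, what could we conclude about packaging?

Again we are judging everything from the part collected, and whatever is collected poorly will look scarce. Our purified fraction is the membrane's underside, and our discards are the well below. We might call the dehydratase unpackaged when we had simply failed to recover its compartments.

Unlike the falling cells, this loss has no known explanation, so we can't assume that a blended protocol would cure it. What we know is that these compartments need not co-purify, despite similar sizes and shared shell proteins. In Salmonella, each standard purification yields its own enzyme activity and none detectable from the other. So split the culture before lysis, run both protocols unchanged, and assay both enzymes in both preparations. If dehydratase is still missing, search the lysate and discards before calling it unpackaged.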